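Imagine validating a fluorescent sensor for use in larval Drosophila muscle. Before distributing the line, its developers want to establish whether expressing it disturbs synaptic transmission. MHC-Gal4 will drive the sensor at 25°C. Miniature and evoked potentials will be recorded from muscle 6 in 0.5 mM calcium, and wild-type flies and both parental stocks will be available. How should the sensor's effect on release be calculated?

Quantal content is a ratio, so anything that shrinks miniatures while sparing the evoked response raises it. Write Q = E/m, where E is mean EPSP and m is mean mEPSP.

1. Scale the wild-type values so that E, m and Q all equal 1.
2. Add the driver. At 25°C, m falls to about 0.75 while E stays near 1, giving Q of about 1.33. After rearing at 30°C, Q is about 1.5. Gal4 might shrink quantal size and prompt extra release, or stock background might shrink the miniatures. The arithmetic holds either way.
3. Add the sensor. Its comparison with wild type splits into two factors: Q(sensor)/Q(wild type) = [Q(sensor)/Q(driver)] × [Q(driver)/Q(wild type)]. Only the first factor measures what adding the sensor does. A harmless sensor would thus appear to raise release by a third against wild type.
4. Suppose instead that the sensor leaves m at 0.75 but lowers E to 0.75. Now Q equals 1, exactly the wild-type value, although release is a quarter below the driver's. Requiring a difference from both controls would pass this sensor as harmless.
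5. Suppose finally that it lowers m further while E holds steady. Then Q rises, which is the pattern of full compensation. Since E alone would miss this disturbance, and Q can conceal the previous one, all three quantities must be read together.

The procedure follows. Rear wild type, heterozygous driver, sensor-only and sensor-expressing larvae at the same temperature. Check sensor-only larvae against wild type. Measure the driver's offset in your own stocks, then divide each of the expressing group's three values by the driver's, with confidence intervals. Lower Q with matching m could reflect either lost compensation or reduced baseline release.

Describe the sensor as leaving transmission undisturbed only if both amplitudes and quantal content agree closely with the driver control.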